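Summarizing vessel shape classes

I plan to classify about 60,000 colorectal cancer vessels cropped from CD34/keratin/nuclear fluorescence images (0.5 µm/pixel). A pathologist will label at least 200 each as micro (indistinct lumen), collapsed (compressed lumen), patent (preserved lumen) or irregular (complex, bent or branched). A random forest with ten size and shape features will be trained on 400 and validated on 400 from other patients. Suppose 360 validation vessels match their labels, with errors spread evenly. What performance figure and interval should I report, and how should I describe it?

The observed agreement is 360/400, or 90%. Its binomial standard error is the square root of 0.9 × 0.1/400, which is 1.5 percentage points, and the 95% Wilson interval is 86.7% to 92.6%. Precision comes from the 400 validation vessels, so applying the model to 60,000 does not narrow it. Because validation uses other patients, the figure is not inflated by the forest having learned features of those same tumors.

Your labeled set will probably be more balanced than the full collection, so it is reasonable to ask whether 90% will carry over. Overall accuracy is the average of the per-class recalls, weighted by how common each class is. A different class mix would change it appreciably only if some classes were recognized much better than others. With errors spread evenly, each recall is near 90%, and any weighting gives about the same figure. Likewise, errors concentrated in a few patients would call for a wider interval from a patient-level bootstrap, but evenly spread errors give little reason to expect much difference.

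With four roughly equal classes, chance agreement is about 25%, so Cohen's kappa is approximately (0.90 − 0.25)/0.75 = 0.87. Calculate the exact value from the confusion matrix and show that matrix alongside it. The reference is one pathologist's judgement, so describe the performance as agreement with those labels.

You can write: "In a validation set of 400 vessels from patients not used for training, the four-class random forest agreed with the pathologist's label for 360, giving an accuracy of **90.0% (95% Wilson confidence interval, 86.7% to 92.6%)**, with similar performance across micro, collapsed, patent and irregular vessels."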